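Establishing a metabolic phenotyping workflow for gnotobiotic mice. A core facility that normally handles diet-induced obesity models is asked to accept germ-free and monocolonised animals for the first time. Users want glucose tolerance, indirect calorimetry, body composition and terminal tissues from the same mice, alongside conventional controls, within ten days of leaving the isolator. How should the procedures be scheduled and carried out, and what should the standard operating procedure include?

I'd run calorimetry first, then body composition, glucose tolerance and tissues, so that the longest measurement happens while microbial status is most secure.

Transfer mice on day 0 into sterilised, sealed, HEPA-filtered calorimetry cages, acclimatise until day 2 and record until day 5. Scan for lean mass on day 5 in a disinfected holder. On day 7, fast for five to six hours and test glucose tolerance in a biosafety cabinet, sampling at 0, 15, 30, 60, 90 and 120 minutes. Collect tissues on day 9 or 10 after a standard short fast. If your calorimeter cannot provide containment, expect contamination within days, and use a separate cohort for it.

The SOP must account for the caecum, which can reach 10 to 20% of body weight in germ-free mice and often stays large after monocolonisation. EchoMRI can score its contents as fat, too variably to correct, so make dissected depots the primary adiposity measure. Have one person remove the caecum and a second, blinded to group, weigh the inguinal, visceral and interscapular brown fat. Since the caecum inflates body weight, give a fixed dose of sterile glucose, such as 50 mg orally for similarly sized adults. Weigh the caecum full and empty, and analyse expenditure by ANCOVA using mass corrected for its contents, or live lean mass.

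Specify the same sterilised diet, bedding, temperature and single housing for controls, starting the diet several weeks ahead. Handle germ-free mice first and conventional mice last, with separate equipment and stated sterilant contact times. Check faeces by aerobic and anaerobic culture and 16S qPCR at exit, day 5 and termination, confirm monocolonised strains by sequencing, and agree exclusions beforehand. Rehearse with three or four germ-free mice before accepting users.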